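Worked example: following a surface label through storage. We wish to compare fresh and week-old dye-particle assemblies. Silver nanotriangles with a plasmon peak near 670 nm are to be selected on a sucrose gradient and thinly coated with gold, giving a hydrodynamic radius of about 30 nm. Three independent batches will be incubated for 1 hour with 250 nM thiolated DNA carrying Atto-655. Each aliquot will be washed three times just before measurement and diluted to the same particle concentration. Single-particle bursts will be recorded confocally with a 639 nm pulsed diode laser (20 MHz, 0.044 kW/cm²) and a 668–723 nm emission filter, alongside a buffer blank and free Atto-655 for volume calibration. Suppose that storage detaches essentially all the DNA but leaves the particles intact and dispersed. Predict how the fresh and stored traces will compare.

Burst detection was developed for dyes on molecules that are themselves dark, scatter little and leave the dye's emission alone. Your triangles meet none of those conditions strictly: they scatter strongly, luminesce weakly near their plasmon peak, and can quench or enhance nearby dyes. What matters is whether a stripped particle could rival a labelled one.

Metal luminescence falls within your emission window, so it needs an estimate. Your 44 W/cm² supplies about 1.4 × 10^20 photons per cm² per second. With a rough absorption cross-section of 5 × 10^-11 cm² and a quantum yield of 10^-6 to 10^-5, a bare particle emits around 10^4 to 10^5 photons per second. One free Atto-655 emits around 10^4. At a few percent detection efficiency, the metal therefore gives at most a few counts per millisecond. A fresh particle can plausibly carry hundreds of dyes. Those touching the gold will be quenched, but those held a few nanometres away should remain emissive or be enhanced. Quenching would have to be nearly complete across the coating to erase the contrast.

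Scattered laser light could also mimic bursts, but the passband starts 29 nm beyond the laser line. A clean excitation line, dichroic and good emission filter should keep leakage small. Buffer cannot test either particle background, so an unlabelled aliquot is the way to measure that floor.

I expect fresh samples to show strong bursts lasting milliseconds, and stored samples to lie near background, with at most weak residual events. The washes remove the detached DNA, so there should be little free-dye signal either. Burst brightness and the number of events above a fixed threshold should both fall sharply, despite equal particle concentrations.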